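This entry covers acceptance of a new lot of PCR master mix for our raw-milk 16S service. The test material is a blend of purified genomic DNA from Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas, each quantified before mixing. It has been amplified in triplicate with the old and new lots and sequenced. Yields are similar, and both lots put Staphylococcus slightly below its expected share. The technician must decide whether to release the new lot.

A hurried report would wrongly blame lysis. With intact milk bacteria, beating alone can depress Staphylococcus, Streptococcus and Shannon diversity despite good yields. That calls for lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, and beating calibrated on whole cells. Experience varies, so verify this when extracting milk.

1. Amplify this blend without digestion, because purified DNA has no walls to break.
2. Compare genus proportions between lots as usual, since only the reagent changed.
3. Release the lot if differences fall within replicate scatter, which represents ordinary noise.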